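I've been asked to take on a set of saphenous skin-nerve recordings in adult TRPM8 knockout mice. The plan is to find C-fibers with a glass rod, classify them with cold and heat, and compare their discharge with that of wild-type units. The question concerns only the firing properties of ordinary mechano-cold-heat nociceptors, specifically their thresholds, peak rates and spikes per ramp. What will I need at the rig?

My priority is to find and classify units identically in both genotypes, with the same baseline temperature and the same ramps. I will locate each field with the rod, ring it, confirm a single unit and cool it to about 7°C over 60 seconds. More than three spikes will count as a cold response, and a heat test will complete the classification.

Is the rod enough? It can fall short when the aim is to measure all the cold sensitivity left in this knockout, because it can miss a class of quickly adapting fibers that activate near 32°C and fire about three times as much. For that aim, I would also search the same filaments with ice held above the skin at 33–35°C.

My question, though, is confined to how ordinary mechano-cold-heat nociceptors fire, and the rod does find those. Recovering a separate class would not alter their thresholds or rates. I will use the mechanical search as planned and state my conclusions for those nociceptors.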